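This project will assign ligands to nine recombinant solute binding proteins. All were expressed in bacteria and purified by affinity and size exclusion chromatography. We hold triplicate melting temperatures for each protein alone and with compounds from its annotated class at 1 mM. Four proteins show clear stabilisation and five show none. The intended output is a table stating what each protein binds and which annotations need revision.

Calling the five unresponsive proteins misannotated would confuse failure to shift with failure to bind. Host metabolites may remain in their sites, and exhaustive dialysis can turn a flat response into one near 10 °C. We will grant no exemption on the theoretical ground that millimolar ligand should stabilise occupied protein.

All five will therefore be scored as unresolved until they have undergone four well-agitated dialyses and repeated their original panels at 20–40 µM protein. Those still flat will be unfolded in 6 M guanidine hydrochloride, refolded in two dialyses, filtered, checked for cooperative melting and rescreened. New compound classes come last.

Shifts of at least 2 °C will trigger calorimetry on the hit and related compounds, and affinities will come solely from those titrations. Where stoichiometry falls well below one, we will strip further and refit.

Because the frequency of carryover is unknown, we will tabulate baselines and shifts before and after treatment. Remaining negatives will read "no ligand identified", leaving open untested compounds, persistent occupancy and faulty refolding.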